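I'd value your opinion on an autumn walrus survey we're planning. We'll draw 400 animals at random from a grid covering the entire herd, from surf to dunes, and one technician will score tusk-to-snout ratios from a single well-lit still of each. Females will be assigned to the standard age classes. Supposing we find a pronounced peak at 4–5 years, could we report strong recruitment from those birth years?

Most readers would ask whether you had oversampled the youngsters near the water, but your grid covers the whole herd. My concern is that each measurement rests on one viewing angle that you don't control. A camera discards whatever part of a length runs toward or away from it. The resulting error always has the same sign, so a large sample just makes the wrong answer more precise.

For you, the length is the tusk, and a shorter tusk means a younger class. Some females aged six or more will probably land at 4–5 years, so the peak could consist partly of adults. You might announce a successful cohort that was never born in those numbers.

I wouldn't claim recruitment from that result. A lone still often foreshortens the tusk even when the technician judges the pose to be good. Take bursts or video instead, ideally for 40 seconds before and after the selection frame, and have the technician search every sequence for the view with the tusk most nearly at right angles to the line of sight. Expect something like a third of fine assignments to change, although that figure is too loosely known to serve as a correction.

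If you must keep to stills, lead with three classes, 0–2, 3–5 and 6+ years, where only about 5% of assignments are likely to shift. Those shifts fall heavily on the apparent 3–5-year-olds, so state explicitly that their ratio to adults is probably too high.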